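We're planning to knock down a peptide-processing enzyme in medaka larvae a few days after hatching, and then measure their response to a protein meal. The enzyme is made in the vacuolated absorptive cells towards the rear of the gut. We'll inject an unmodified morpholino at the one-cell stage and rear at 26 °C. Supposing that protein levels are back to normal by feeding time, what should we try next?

Before buying a conjugate, consider how those cells feed. Cells that take up their surroundings wholesale can admit a working dose of something that crosses membranes badly, even if most of it stays in endosomes.

In zebrafish, pinocytic mid-intestinal enterocytes do this with ordinary morpholino from the water. Your vacuolated cells are probably their counterparts, so you could be overlooking the easiest route. For medaka, that is only a suspicion.

Test it by soaking larvae in fluorescein-tagged oligo, which should label the same cells as a two-hour soak in 10 mg/ml horseradish peroxidase. Then borrow the zebrafish schedule of 20 µM for 24 hours before the meal and throughout it, with control-oligo siblings. Labelling alone doesn't prove activity, so measure the enzyme in that segment, allowing 48 hours if it is stable. Success would be a partial, local decrease.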